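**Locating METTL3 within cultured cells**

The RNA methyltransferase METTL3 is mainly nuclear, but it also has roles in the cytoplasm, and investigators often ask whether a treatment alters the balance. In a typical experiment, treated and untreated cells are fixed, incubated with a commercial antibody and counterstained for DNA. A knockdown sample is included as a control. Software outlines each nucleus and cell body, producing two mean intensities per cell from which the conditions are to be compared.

The choice of primary antibody matters more than any later calculation. An antibody can be specific, meaning that its signal comes from the target, without detecting the target everywhere. Abcam ab195352 is such a reagent. It passes knockdown tests and recognizes METTL3 from either compartment after denaturation, yet its immunofluorescence is almost confined to the nuclear pool. Movement into the cytoplasm consequently resembles nuclear loss or no response. A hidden epitope is a possible but unproven explanation.

For localization, stain with Proteintech 15073-1-AP, which reveals both pools. Select the dilution that best distinguishes normal from depleted cells in each compartment. Next, induce cytoplasmic accumulation and verify that the staining follows two independent readouts: blots of clean subcellular fractions and, where feasible, tag staining in depleted cells expressing tagged METTL3. Only then subtract each compartment's background and divide the nuclear mean by the cytoplasmic mean, reporting the individual values as well.

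This guidance rests on work from a single laboratory, so repeat the checks whenever the cell type or antibody lot changes.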